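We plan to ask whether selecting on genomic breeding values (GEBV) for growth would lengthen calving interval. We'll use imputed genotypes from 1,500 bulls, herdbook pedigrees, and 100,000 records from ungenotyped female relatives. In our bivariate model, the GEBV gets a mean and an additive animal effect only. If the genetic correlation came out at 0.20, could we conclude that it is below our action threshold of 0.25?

Most people would worry that shared management could create the correlation, but your GEBV come from bulls' DNA and your records from different animals.

I'm more concerned that you have imposed a structure without testing it, because fitted quantities soak up whatever a model leaves out. Neutron scattering fits of oil-water interfaces can overestimate their area, probably because they omit a layer formed by the surfactant.

You omit GEBV variation that doesn't follow the pedigree, such as imputation error. It would probably swell the genetic variance and dilute the correlation. In theory, at a GEBV heritability of 0.5, your 0.20 could represent about 0.28. So even before allowing for sampling error, you might dismiss a fertility cost that warrants action.

Don't assume the GEBV is fully heritable, as estimates can run down to 0.4. Fit it alone with a residual, then use the single-trait variances to start a joint fit with both residual variances free. Leave out their covariance, because no animal has both observations. Judge that correlation, with its standard error, against your threshold.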